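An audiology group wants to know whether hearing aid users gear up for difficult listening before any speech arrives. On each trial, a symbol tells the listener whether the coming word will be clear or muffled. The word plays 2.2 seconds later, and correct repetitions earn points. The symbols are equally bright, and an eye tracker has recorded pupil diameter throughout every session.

Each recording combines a resting level, slow drift, a response to the symbol and dilation from getting ready. Listeners who know when the word is due probably mobilise late, and their pupils follow later still.

Model that last stretch as p = a + b(t − t₀), where t₀ is the start of the rise and b reflects preparation. Over a duration T, mean diameter is a + bT/2. With T short, preparation contributes little, while a carries leftover cue response and drift that a pre-cue baseline cannot remove. Means can therefore look alike when b differs.

Centring removes a, and least squares gives

b = Σ(t − mean t)(p − mean p) / Σ(t − mean t)².

Apply this to each listener's cleaned condition averages, with t in seconds, from about 0.7 seconds before the word to 0.3 seconds after, before cognitive responses to it emerge. A larger b before muffled words suggests more preparation.

These boundaries have limited support, so locate t₀ on the all-condition average before comparing, check that the rise is straight, and retain diameter as a secondary outcome.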